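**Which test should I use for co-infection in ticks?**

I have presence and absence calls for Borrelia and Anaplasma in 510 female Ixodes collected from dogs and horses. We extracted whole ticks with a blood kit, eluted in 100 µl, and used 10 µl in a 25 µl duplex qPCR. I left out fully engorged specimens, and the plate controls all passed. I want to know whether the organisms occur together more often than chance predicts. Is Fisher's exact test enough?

Fisher's test is reasonable for independent ticks, but check your negatives before building the table. Ticks that have attached to a host can give inhibitory extracts even when flat and kit-purified, so excluding engorged ones does not protect you.

At 10 µl, some extracts may lose a target entirely while the others amplify with ordinary Cq values. If both targets fail, an infected tick becomes a double negative, which can create an apparent association. If only one fails, a co-infection looks like a single infection. Neither clean plate controls nor a good curve in the other channel rules this out.

The cause is unknown and other laboratories' results are mixed, so find out what your own kit and assay do.

1. Pick 40–50 negative extracts that cover dogs, horses and every feeding stage you kept. Do not substitute unfed laboratory ticks, which can amplify perfectly well when yours would not.
2. Add both targets to the master mix at 10,000 copies each per reaction. Run each extract at 2, 5 and 10 µl, with a spike-only control.
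3. Tally complete failures for each target, besides comparing Cq. Expect to settle on about 2 µl, but go lower if anything still fails. No failures among n extracts gives an upper 95% limit of roughly 3/n, which is why a handful proves little.
4. Rerun every negative call in duplicate, using undiluted extract at the validated volume. Include ticks that were positive for just one organism.
5. Rebuild the table from the original and recovered positives, then test it. Do not adjust counts using the spike failure rate, because choosing negatives enriches for inhibition.

Less template does cost sensitivity. The best possible detection probability is 1 − exp(−Nv/V), where N is the copy number in eluate volume V and v is the total volume tested. For 100 copies in your 100 µl, duplicate 2 µl wells give 98%. Add replicates if lighter infections matter.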